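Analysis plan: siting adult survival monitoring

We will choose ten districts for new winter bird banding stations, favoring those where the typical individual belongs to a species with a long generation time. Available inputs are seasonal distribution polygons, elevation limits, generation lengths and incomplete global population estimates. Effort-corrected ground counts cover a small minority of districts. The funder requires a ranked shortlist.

Districts will be ranked by mean log generation length, calculated per grid cell as Σlog(generation length)/S over all S wintering species, then averaged across cells. Population divided by range area will not be our default weight, because it can inflate locally scarce species and scramble the shortlist. Omitting abundance adds little bias when it is unrelated to the trait, which we will test within counted sites.

Because supporting evidence is geographically narrow, we will validate both weightings against held-out, count-weighted means on identical species, switching only if R² and slope favor population weights.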